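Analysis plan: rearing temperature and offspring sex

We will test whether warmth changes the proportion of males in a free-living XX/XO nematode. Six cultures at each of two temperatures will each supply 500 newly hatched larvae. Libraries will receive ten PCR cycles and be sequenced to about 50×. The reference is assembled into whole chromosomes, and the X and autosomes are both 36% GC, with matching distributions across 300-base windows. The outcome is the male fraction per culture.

We will use the standard depth estimator, which assumes that females have equal X and autosomal coverage. That assumption can fail when very AT-rich DNA is amplified and the chromosomes differ in composition. In Strongyloides ratti, a gap of about two GC points is the suspected reason that females can give ratios around two-thirds. Such cases require a female baseline before any males are inferred.

Here, the chromosomes share a GC distribution at the scale of library fragments. Any GC preference during PCR should affect them equally and cancel in the ratio, so no correction is planned.

For each culture, we will divide mean X depth by mean autosomal depth over uniquely mappable sequence to obtain R. The male fraction will be 2(1 − R), assuming hatchlings contribute equal DNA. We will report the difference between temperatures with a 95% confidence interval, treating cultures as the replicates.

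Because evidence on coverage bias differs among laboratories, routine quality control will confirm that R is steady across GC bins and along the X.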